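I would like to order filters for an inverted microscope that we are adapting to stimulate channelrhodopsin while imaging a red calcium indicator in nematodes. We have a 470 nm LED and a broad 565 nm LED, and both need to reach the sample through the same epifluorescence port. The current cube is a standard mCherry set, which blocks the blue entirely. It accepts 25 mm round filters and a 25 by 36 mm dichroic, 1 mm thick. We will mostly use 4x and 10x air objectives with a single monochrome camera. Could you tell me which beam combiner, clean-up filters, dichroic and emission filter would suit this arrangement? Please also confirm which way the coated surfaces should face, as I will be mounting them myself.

Use a roughly 505 nm longpass combiner, reflecting blue and transmitting the 565 nm LED. Before it, put a 470/40 filter on the blue LED and about a 560/25 on the other, whose broad spectrum would otherwise leak into your images.

Remove the cube's mCherry exciter. Fit a 585 to 595 nm longpass dichroic (25 by 36 by 1 mm) and a 25 mm 630/60 emitter with OD 6 blocking across both excitation bands. Check that the dichroic reflects from 450 to 575 nm. Your existing dichroic and emitter may already qualify.

The combiner's reflective coating faces the blue LED, and the cube dichroic's faces the incoming light and objective. Bandpass coatings generally face the incoming light, but follow the manufacturer's arrow convention, as these differ.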